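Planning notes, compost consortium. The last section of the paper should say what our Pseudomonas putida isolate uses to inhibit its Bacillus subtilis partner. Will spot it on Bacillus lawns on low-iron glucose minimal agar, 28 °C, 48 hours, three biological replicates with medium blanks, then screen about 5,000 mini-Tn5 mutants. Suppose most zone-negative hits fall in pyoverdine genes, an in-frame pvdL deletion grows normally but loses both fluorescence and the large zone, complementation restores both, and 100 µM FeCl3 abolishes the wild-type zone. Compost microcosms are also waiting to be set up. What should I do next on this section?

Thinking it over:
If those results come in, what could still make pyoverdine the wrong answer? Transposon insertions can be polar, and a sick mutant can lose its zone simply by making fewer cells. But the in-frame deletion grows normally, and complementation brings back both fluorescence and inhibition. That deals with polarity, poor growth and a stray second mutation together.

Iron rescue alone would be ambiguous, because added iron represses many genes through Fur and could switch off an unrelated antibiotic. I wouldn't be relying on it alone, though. But is the deletion independent evidence about the compound? Iron shuts down the pyoverdine pathway, and deleting pvdL disables that same pathway. Pyoverdine is also a signal that affects other genes, and biosynthetic machinery can serve more than one product. A different inhibitor that needed either the signal or the machinery would vanish in the mutant, return on complementation and disappear with iron. Every result I've supposed would look the same, so I risk crediting pyoverdine with another molecule's work. I can't tell from these data how likely that is.

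The two readings do differ on whether pyoverdine alone makes the zone. So next I'll purify it on C18, check it by HPLC, and test it on the same Bacillus and agar at doses spanning what the isolate produces, beside iron-loaded and solvent controls. If it reproduces the large zone and iron loading removes the effect, I can name it. If it inhibits only weakly, I'll fractionate the culture and follow the activity.

Until then, the section will say that inhibition requires pvdL and low iron, and that the compound is unidentified.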